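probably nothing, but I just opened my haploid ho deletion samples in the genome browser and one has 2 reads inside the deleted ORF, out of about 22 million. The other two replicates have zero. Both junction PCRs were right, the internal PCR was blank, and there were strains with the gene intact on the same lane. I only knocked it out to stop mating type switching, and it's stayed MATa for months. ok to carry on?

Yes, carry on. Two correct junctions, a blank internal PCR and months as a stable MATa strain are good evidence that HO is gone.

Two reads in 22 million, in just one replicate, is the sort of background you expect when strains with the intact gene share a lane. The likeliest source is index hopping or a trace of carryover during library preparation. Neither matters for your purpose, and I wouldn't remake the library, drop the replicate or repeat the PCRs.

The stable mating type is also the functional result you wanted. A haploid able to switch would soon mate with its own relatives and give you nonmating diploids, which you would have noticed by now.

Keep all three replicates and leave the reads as they are. If you compare these samples with strains that carry the gene, HO may appear among the downregulated hits, which simply reflects the deletion. Just note in your records that the two reads were probably index misassignment, so that nobody has to wonder about them again.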